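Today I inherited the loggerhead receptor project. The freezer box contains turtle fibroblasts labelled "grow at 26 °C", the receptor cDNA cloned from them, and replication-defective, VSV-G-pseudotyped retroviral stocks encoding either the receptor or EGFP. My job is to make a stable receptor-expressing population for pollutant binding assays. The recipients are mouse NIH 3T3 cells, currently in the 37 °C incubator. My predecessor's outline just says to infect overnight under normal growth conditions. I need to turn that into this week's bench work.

I should follow the outline and infect under normal growth conditions. The label on the turtle vials made me pause, because cells kept at 26 °C are poorly transduced by mammalian retroviral vectors unless they are warmed for the infection. But my recipients are mouse cells that live at 37 °C. The turtle contributes only the inserted gene, and its origin does not alter the temperature at which the vector works. One incubator will do for everything.

On Monday I will seed a six-well plate, aiming for about 40% confluence the next afternoon. I want two wells for the receptor, two for EGFP, one for polybrene without vector, and one left untouched. Those last two will tell me whether the reagent is hurting anything.

On Tuesday, using our biosafety level 2 cabinet, I will make up 2 mL for each infected well, half filtered supernatant and half complete medium. The conventional polybrene range is 4–8 µg/mL, so I will take 6 µg/mL. The plate then goes back into humidified 5% CO₂ at 37 °C for 16 hours, comfortably inside the 12–20 hour window.

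On Wednesday morning I will draw off the inoculum and give each well 2 mL of new medium. These cells grow quickly, so I must split them before they crowd.

On Friday I will score the EGFP wells against the untouched control, with a second look early next week. A weak signal would send me to the stock's titre and the health of the cells.

Green cells will show only that the procedure worked, so I still need a blot or binding assay for the receptor itself. I will also compare morphology and chromosome counts with our parental 3T3 stock, remembering that it is already aneuploid. Once those checks are satisfactory, I can expand the population and freeze early vials.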